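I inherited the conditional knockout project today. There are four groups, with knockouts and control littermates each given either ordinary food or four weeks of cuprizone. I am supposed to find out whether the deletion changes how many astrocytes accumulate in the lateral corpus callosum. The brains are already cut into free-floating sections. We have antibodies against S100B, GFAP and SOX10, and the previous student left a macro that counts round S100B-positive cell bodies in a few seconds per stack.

The macro is tempting, but I first need to know which stain finds the astrocytes in this location. S100B catches almost all GFAP-positive cells at the demyelinating midline. Laterally it can miss something like a third, and possibly more in untreated animals. If the deletion shifts cells between S100B-positive and S100B-negative populations, I could mistake that for a change in number. SOX10 exclusion will only remove wrongly included oligodendroglia.

My provisional choice is therefore GFAP. I would choose differently in healthy cortex, where many astrocytes have no detectable GFAP.

Before staining the full series, I will run GFAP, S100B, SOX10 and DAPI together on spares from all four groups. I will image at one fixed distance from the midline and keep any central fields in a separate analysis. Then I will sort SOX10-negative cells into GFAP alone (G), S100B alone (S) and both (B).

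GFAP coverage = (G+B)/(G+S+B).

S100B coverage = (S+B)/(G+S+B).

I want high coverage that barely differs with diet or genotype. Neither fraction includes astrocytes negative for both, so each is an upper limit. If both markers look uneven, I will order ALDH1L1 and validate it here. I cannot borrow a correction factor, because the evidence on the lateral shortfall is thin and may not apply to our mutants.

Assuming GFAP holds up, the macro needs replacing, since GFAP leaves the nucleus empty. I will segment DAPI nuclei in three dimensions and examine a shell around each. A cell will count only if the signal continues into a cell body or emerging processes, because reactive fibers brush past unrelated nuclei. I will compare the output with blinded manual counts in every group and count by hand if it fails. That comparison tests my scoring but cannot reveal unlabeled cells.

These checks are sensible precautions rather than a validated protocol. My figure will say "GFAP-positive astrocytes." Since the deletion could change reactivity and hence GFAP, I will need an independent marker to agree before I write that total number changed.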